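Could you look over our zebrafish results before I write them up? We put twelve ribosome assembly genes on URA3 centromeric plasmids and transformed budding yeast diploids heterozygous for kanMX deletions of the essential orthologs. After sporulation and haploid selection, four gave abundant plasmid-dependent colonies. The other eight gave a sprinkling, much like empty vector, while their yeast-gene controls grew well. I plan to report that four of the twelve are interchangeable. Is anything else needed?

Yes, dissect tetrads for all eight. Your plates can overlook around a third of true rescues, including partial ones and occasionally rescue by the yeast gene itself. Your controls show only that strong rescue is detectable.

1. Dissect each construct, empty vector, and the native control on nonselective medium, then wait about a week.
2. Begin with twenty tetrads, adding more until about fifteen wild-type spores carry the plasmid.
3. Look for third or fourth survivors, however small, and replica-plate everything. Rescued spores are G418-resistant, Ura-positive, and unable to grow on 5-FOA.
4. If these recur, report complementation, marked partial when they are consistently smaller than the native-gene rescues. If none appear and the native control rescues, report no complementation, remembering that poor expression could be responsible.
5. Leave a gene unresolved if its native control fails in tetrads or deletion spores survive with empty vector.

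Experience varies among labs, and that miss rate is loosely established. List both assays side by side to check whether it applies to your fish genes.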